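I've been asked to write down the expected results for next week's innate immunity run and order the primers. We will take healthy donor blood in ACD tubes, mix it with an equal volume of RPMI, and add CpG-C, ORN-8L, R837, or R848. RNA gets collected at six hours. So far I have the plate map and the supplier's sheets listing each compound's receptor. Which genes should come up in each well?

My first instinct is to write "interferon" beside CpG-C, but that expectation comes from isolated PBMCs. For citrated whole blood at this time point, I need to sort the compounds by chemistry too.

CpG-C and ORN-8L are oligonucleotides, so I'll predict IL-1/NF-κB inflammation for both, without promising even a minor interferon component. R837 and R848 are small molecules and should induce interferon genes, with inflammation as well from R848. Plasma might change how oligonucleotides behave, though that is unproven.

That means ordering two primer sets: IL1B, IL1A, IL6, TNF, CCL3, and NFKBIA for inflammation, and IFIT1, ISG15, MX1, and RSAD2 for interferon. For each set, I'll calculate the percentage induced at least twofold over the donor's own unstimulated well.

The evidence is thin and other labs' results are mixed, so I'll first titrate both oligonucleotides in matched blood and PBMCs. R848 will tell me whether the blood can make interferon, and recombinant IFN-α whether it can respond. If both work and an oligonucleotide gives interferon only in PBMCs, I'll suspect the matrix. I also need to exclude endotoxin.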